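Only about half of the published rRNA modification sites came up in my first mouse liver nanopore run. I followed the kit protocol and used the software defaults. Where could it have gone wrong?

Quite possibly nowhere. Finding half is plausible with defaults, because mammalian rRNA carries over 200 modifications and nanopore tools detect them unevenly. Split your published list by modification type and plot coverage along each rRNA, then check these in order:

- If the misses cluster by type, the caller is the limit. Error analysis finds pseudouridine well but misses many 2′-O-methylations, which make up about half the sites. With RNA004, rebasecall the raw files using current Dorado super-accuracy models for both types.
- If they fall where coverage is low, look at the library. The standard adapter captures poly(A) RNA, which mature rRNA is not, so add a poly(A) tail or use rRNA-specific adapters. Aim for at least 500 reads per position. Steep losses towards the 5′ end suggest degradation, so snap-freeze the liver and aim for a RIN above 8.
- If calls sit beside the expected sites, check the numbering. Use the same mouse reference as the published list, map to one copy of each rRNA and allow about two bases either side.
- If signals fall just below the cutoff, the sites may be partially modified, so inspect the unfiltered scores.

Reanalyse before sequencing again. For the next run, add unmodified in vitro transcribed rRNA as a control, or use RiboMeth-seq if you need a near-complete 2′-O-methylation map.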